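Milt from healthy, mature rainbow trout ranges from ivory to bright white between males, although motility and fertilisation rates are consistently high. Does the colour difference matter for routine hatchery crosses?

No. With consistently good motility and fertilisation, ivory to bright white is normal variation, and you can use all of these males. The shade probably reflects small differences in sperm concentration and seminal fluid, which matter little in routine crosses because sperm are usually in large excess. Selecting for the whitest milt would only narrow your pool of sires.

The appearances worth acting on are different:

1. Watery or translucent milt suggests urine contamination or a low sperm count. Dry the vent, gently clear the bladder and collect again.
2. Pink or red milt contains blood, often from stripping too firmly. A trace is usually harmless for immediate use, but don't store it.
3. Distinctly yellow, green or brown milt suggests urine or faeces. Discard it and take a clean sample.

Carry on with your usual dose, collecting each male into a separate dry, chilled container so that one contaminated sample can't spoil the rest.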